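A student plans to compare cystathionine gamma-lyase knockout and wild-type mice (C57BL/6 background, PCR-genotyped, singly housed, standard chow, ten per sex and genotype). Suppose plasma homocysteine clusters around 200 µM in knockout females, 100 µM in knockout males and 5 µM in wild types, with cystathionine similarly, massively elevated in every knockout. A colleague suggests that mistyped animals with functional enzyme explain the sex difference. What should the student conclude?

Cystathionine gamma-lyase cleaves cystathionine to cysteine, alpha-ketobutyrate and ammonia in the transsulfuration pathway. Without it, cystathionine accumulates, and homocysteine, which lies one step upstream, rises as well. One working allele is enough to keep both metabolites at or fairly near normal levels. Plasma cystathionine therefore gives a biochemical check on each animal's genotype that is independent of the PCR.

For mistyping to explain the sex difference, the male knockout group would have to contain animals with functional enzyme. Pulling a true value of 200 µM down to a mean of 100 µM would take about five of the ten males, each with homocysteine near 5 µM. The males would then fall into two widely separated groups, one near 200 µM and one near normal, and the low group would lack the large cystathionine elevation.

The results show neither feature. The males cluster around 100 µM, about twenty times the wild-type level, and every knockout has massively elevated cystathionine. Each animal therefore has the metabolic block that its genotype predicts, and mistyping cannot account for the difference.

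The student should conclude that loss of the enzyme causes severe hyperhomocysteinaemia in both sexes, and that under these conditions the concentration is about twice as high in females as in males. Because cystathionine accumulates similarly in both, the likely explanation is a sex difference in how homocysteine is produced, remethylated or cleared when transsulfuration is blocked.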